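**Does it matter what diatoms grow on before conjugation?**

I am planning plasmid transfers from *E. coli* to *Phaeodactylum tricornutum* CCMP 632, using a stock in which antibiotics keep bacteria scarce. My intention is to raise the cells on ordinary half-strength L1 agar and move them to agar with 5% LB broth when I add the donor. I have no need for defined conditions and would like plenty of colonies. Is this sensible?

**Best answer:** Start the LB four days earlier. Grow the diatoms on 1% agar containing half-strength L1 and 5% LB, at 18°C with 14 hours of light a day. Although it is photosynthetic, CCMP 632 kept on antibiotics yields more than twice as many cells this way, and equal numbers of those cells yield more than twice as many colonies. Scraping extra plain plates would make up the cell count but leave you with the poorer yield per cell. Resuspend at 5 × 10⁸ cells/mL and mate on fresh plates that also contain 5% LB.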